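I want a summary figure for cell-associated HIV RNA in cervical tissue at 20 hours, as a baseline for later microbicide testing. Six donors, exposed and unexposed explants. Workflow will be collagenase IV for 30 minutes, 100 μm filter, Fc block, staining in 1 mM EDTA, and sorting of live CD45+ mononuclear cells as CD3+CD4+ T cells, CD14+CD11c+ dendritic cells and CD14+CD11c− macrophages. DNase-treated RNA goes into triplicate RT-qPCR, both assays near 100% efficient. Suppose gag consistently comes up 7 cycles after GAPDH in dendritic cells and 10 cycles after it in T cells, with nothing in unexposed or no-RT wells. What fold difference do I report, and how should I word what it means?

With both assays near 100% efficiency, each cycle represents a factor of two. The gag signal relative to GAPDH is therefore 2^−7, or 1/128, in dendritic cells and 2^−10, or 1/1,024, in T cells. The three-cycle gap is eightfold. The blank unexposed and no-RT wells support reading this as HIV RNA arising from the exposure.

Could infected T cells carried into the dendritic gate account for its signal? Stray cells bring their GAPDH along with their gag, and the T cell fraction has the lower ratio. At an illustrative 5% contamination, with similar GAPDH per cell, they would supply under 1% of the gag seen in the dendritic fraction. Carryover would slightly narrow the difference, so it does not explain this result.

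For the figure, calculate ΔΔCt within each donor, plot the six paired values, and convert the mean and its confidence limits to fold differences. The wording should say "relative to GAPDH", since that is the denominator measured, and "cell-associated", since gag RNA includes bound or internalised virions as well as any new transcripts.

Report it as follows: "At 20 hours after exposure, cell-associated HIV gag RNA, normalised to GAPDH, was eightfold higher in sorted CD14+CD11c+ dendritic cells than in CD4+ T cells from the same cervical explants."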